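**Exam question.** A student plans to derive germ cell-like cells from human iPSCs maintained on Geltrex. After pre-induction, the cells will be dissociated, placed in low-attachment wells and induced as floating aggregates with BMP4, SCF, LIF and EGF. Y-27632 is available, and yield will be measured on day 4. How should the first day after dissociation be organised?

**Model answer.** Freshly dissociated cells are about to make an early fate choice, a circumstance in which a few hours' difference in handling can change the outcome. In matrix-driven cultures, for unexplained reasons, adding 4% Geltrex at about 2 hours yields germ cell-like and amnion-like cells, whereas waiting 24 hours yields epiblast-like or amniotic cysts alone. There, the first overlay must include Y-27632 until hour 24.

That requirement arises when an overlay initiates induction. These aggregates are induced by supplied cytokines, so there is no overlay to mistime. The student should aggregate the cells directly in cytokine medium with Y-27632, as usual, and leave them undisturbed, with no matrix addition at 2 hours.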